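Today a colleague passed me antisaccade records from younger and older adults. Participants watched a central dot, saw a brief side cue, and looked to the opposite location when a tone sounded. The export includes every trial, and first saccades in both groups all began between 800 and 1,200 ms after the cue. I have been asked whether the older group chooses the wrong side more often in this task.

Would an average mislead me? It does when some saccades start while the cue is still capturing gaze, around 100 ms under urgency or often 160–250 ms without it. Timing then mixes reflexes with lapses. Here nothing started before 800 ms, long after recovery should be complete, so ordinary percent correct answers the question. I'll calculate it per person and compare groups with a confidence interval. Timing estimates vary between labs, so I'll quickly confirm that accuracy is flat across our range, then report the difference in wrong-side choices.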